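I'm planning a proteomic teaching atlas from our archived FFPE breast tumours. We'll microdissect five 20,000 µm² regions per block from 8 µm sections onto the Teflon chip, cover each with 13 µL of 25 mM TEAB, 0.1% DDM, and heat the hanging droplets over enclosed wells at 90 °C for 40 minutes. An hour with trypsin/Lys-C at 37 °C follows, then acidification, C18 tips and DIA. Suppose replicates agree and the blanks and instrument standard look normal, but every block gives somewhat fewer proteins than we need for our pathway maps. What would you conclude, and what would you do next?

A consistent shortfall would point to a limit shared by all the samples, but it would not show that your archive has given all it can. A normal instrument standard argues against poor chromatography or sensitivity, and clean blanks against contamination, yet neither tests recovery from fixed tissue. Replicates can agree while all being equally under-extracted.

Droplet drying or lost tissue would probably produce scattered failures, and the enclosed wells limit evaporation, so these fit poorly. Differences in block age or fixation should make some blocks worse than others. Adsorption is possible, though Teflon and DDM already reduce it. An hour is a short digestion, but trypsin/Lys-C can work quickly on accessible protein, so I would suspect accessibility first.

The droplet's recipe is also common to every block, however, so it is worth asking whether it suits this vessel. DDM protects small samples from the walls of plastic tubes, whereas your droplet has very little wall to lose protein to. One might expect it to be harmless anyway, or to aid extraction. Only experimental evidence, so far limited, indicates that on these chips it can lower the total number of proteins identified, while slightly favouring membrane proteins. Laboratories do not all find this penalty, and its mechanism is uncertain.

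I would therefore make the first pilot a comparison of your current mixture against detergent-free 25 mM TEAB, using five or more matched 20,000 µm² regions for each. Keep all other steps identical and search the two sets separately. Judge them by peptide counts, protein counts and the pathway members you need, and drop DDM if those improve. Should coverage still fall short, pursue accessibility next in whichever buffer performed better.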